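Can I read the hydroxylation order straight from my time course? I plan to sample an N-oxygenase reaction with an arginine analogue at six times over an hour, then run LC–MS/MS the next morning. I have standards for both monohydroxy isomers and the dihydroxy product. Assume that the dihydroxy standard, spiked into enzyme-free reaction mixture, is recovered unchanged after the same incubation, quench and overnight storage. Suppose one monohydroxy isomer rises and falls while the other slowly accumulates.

A monohydroxy peak reports enzyme activity as long as nothing else feeds it during the reaction or afterward. That becomes a concern when the dihydroxy product is unstable. In quenched supernatants from a heme-dependent arginine oxygenase, for example, dihydroxyarginine is gone within a week at room temperature, and the monohydroxy signal grows.

Your dihydroxy compound, however, survives incubation, quenching and storage intact. It contributes nothing to either monohydroxy peak, so the ordinary analysis applies.

1. Quench all six time points identically, add an internal standard and remove the protein. Keep to the overnight conditions that your recovery covers.

2. Include a time-zero sample and a no-enzyme control. These reveal impurities in the analogue and any background oxidation of it.

3. Run the standards to establish retention times and fragments. If the monohydroxy isomers coelute, select MS/MS fragments that distinguish them.

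4. Divide each area by the internal standard's area and convert to concentration with that compound's calibration curve. Equal amounts of two isomers need not give equal signals.

5. Plot all three products against time. An intermediate should appear early, with the dihydroxy product lagging behind it, and should decline once its consumption outpaces its formation.

6. To confirm the second step, offer each monohydroxy isomer as substrate. This shows which one the enzyme accepts, while the time course shows which ones it makes from your analogue.

With clean controls and the pattern you suppose, assign the isomer that rises and falls as the intermediate, provided the dihydroxy product builds up behind it. Report the slowly accumulating isomer as a second direct product, and go ahead with the next-morning run.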